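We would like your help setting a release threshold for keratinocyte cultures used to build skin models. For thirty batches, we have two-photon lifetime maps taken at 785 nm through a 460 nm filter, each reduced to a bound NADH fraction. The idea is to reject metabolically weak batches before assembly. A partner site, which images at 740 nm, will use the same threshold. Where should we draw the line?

Hold off on the threshold until both sites use one wavelength within 720–750 nm. At 785 nm, you are entering the range where keratin interference increases rapidly. Its emission passes your filter, coincides with mitochondria and, at approximately 1.5 ns, fits neatly as bound NADH. A weak batch could pass by being keratin-rich, and the sites could disagree over identical cells.

Your partner's 740 nm is a sensible candidate. Verify it on each instrument by measuring NADH, keratin, their combination, keratinocytes and fibroblasts across 725–810 nm. It should precede any rise toward 1.5 ns that distinguishes keratinocytes from fibroblasts.

Then rebuild your reference set. Use two-component fits with the instrument response and summarize batches by their distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). Amplitude ratios remain apparent values.

Check whether τm tracks keratin on immunoblots, ideally adding keratin 5 knockdown and a non-targeting control. These checks cannot convert your old values. Set a cutoff only if the new readings predict an independent measure of batch quality.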